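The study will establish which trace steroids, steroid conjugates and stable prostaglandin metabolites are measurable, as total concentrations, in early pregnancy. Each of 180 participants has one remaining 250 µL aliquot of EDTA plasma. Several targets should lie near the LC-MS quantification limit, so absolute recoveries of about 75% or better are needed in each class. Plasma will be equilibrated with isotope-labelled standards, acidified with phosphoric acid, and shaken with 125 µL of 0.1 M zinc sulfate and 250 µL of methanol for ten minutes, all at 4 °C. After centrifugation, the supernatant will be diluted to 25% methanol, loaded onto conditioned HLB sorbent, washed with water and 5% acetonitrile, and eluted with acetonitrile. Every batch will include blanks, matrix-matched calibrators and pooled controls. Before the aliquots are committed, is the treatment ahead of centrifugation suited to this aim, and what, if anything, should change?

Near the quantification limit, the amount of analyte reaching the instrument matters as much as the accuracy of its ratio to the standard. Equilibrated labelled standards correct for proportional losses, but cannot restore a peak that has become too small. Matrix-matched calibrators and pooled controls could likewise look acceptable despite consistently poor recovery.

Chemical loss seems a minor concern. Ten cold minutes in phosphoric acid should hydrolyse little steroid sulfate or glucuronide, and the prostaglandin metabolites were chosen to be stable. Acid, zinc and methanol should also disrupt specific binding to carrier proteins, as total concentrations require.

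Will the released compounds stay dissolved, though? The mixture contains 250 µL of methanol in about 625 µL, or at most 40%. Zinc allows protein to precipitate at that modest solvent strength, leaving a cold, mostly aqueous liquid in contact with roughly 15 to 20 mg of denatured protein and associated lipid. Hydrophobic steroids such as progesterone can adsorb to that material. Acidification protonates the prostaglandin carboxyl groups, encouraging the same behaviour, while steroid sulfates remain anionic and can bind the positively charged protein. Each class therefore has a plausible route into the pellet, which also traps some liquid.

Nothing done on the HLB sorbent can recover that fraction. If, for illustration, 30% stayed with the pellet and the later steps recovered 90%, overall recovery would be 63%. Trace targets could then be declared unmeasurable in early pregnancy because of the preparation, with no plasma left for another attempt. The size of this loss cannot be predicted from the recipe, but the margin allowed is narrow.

Choosing a better pretreatment depends on what has been measured experimentally. That knowledge, which is still thin, favours digesting the protein briefly with proteinase K and leaving out phosphoric acid, which can make recovery worse. Digestion probably releases material that would otherwise be carried down, and the stable targets do not need to be kept cold throughout.

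The amended sequence begins with the same equilibration of 250 µL of plasma with labelled standards. In place of acid, 5 µL each of 20 mg/mL proteinase K and 0.25 M calcium chloride are added, followed by 15 minutes of vigorous shaking at 37 °C. Only then are the 125 µL of zinc sulfate and 250 µL of cold methanol added, for ten minutes at 4 °C. The later steps are unchanged.

Pooled pregnancy plasma should go through this procedure first, spiked at three levels either before or after preparation. About 75% recovery in each class would justify committing the study samples. That figure must come from raw peak areas corrected for the volume transferred, since ratios to the labelled standards would conceal the loss.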